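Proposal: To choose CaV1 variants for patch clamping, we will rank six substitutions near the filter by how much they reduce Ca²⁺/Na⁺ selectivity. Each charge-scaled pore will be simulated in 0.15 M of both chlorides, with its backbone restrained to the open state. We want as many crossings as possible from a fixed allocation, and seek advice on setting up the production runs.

Review: One might fear that the variants will close during the runs, but the backbone restraints prevent that. The risk lies in the wish for many events, which invites a stronger driving force. Forcing a system can erase its discrimination between competitors, and a screen for lost discrimination cannot work if the reference has none left to lose.

The force here is voltage, and the reference is wild type, whose resident calcium ions hold sodium back. A high field probably undermines that obstruction. Damaging variants could then resemble wild type and be dropped as harmless.

Run every construct at one effective voltage of about 100 mV. The wild-type model favours calcium by around 35 to one there, yet hardly at all at 200 mV. Calculate each input field by dividing 100 mV by the scaling factor and that construct's box height. Give each tens of microseconds across replicates, screening fewer variants if necessary, and treat overlapping counting intervals as unresolved. The variants may have different voltage thresholds, so include wild type under identical conditions and never rank ratios taken at different voltages.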